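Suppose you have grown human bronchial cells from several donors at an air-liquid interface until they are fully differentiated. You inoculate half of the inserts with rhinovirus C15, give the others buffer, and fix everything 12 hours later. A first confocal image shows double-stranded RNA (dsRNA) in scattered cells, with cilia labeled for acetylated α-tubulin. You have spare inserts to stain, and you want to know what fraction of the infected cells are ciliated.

Your instinct will be to count tufts, but infection changes that very feature. By 12 hours, a ciliated cell can lose its apical acetylated tubulin while keeping the lineage transcription factor FOXJ1. Go by tufts and you will call that cell non-ciliated. So let FOXJ1 tell you what the cell is, and let tubulin tell you its condition.

Sharper imaging won't help, because the tubulin has dispersed. A normal Western blot proves little, because the total barely changes. The receptor CDHR3 is no substitute, since it declines too.

First, stain dsRNA with J2 at 1:1000 and FOXJ1 with 2A5 at 1:200. These are mouse IgG2a and IgG1, respectively, so use isotype-specific secondaries. Include a nuclear stain, and add directly conjugated anti-acetylated tubulin last.

Second, set the FOXJ1 threshold by comparing tufted and untufted cells in each donor's mock culture.

Third, image the full depth in steps of 1 µm or less, and trace each dsRNA signal to its nucleus in orthogonal views. Watch for peripheral rings of signal with the nucleus pushed upward.

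Fourth, call every FOXJ1-positive cell ciliated, and separately record its tubulin as apical, dispersed or absent. Cells with neither FOXJ1 nor a tuft are non-ciliated. Count clearly tufted FOXJ1-negative cells as ciliated, but flag them. List untraceable cells separately.

Finally, divide ciliated infected cells by all scorable infected cells for each donor. Repeat with tufts alone to see how much you would have missed. Neither count includes shed cells.

The evidence comes from one genotype and few donors, and other labs report mixed results, so check your own cultures. Immature cells also express FOXJ1. If tuftless FOXJ1-positive cells are more common among infected cells than among neighbors or mocks, that favors damage over immaturity. If many infected cells have tufts without FOXJ1, question the marker's stability.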